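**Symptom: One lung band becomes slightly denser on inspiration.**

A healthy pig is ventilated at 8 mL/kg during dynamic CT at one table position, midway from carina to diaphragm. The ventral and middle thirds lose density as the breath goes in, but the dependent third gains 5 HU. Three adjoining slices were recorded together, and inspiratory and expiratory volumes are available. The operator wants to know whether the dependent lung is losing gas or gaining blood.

Reporting either explanation now could turn an artefact into physiology, and even give the change the wrong sign.

**Likely cause:** Just above a pig's diaphragm, density climbs about 3 HU for each millimetre towards the hila. Each inspiration draws this denser lung into the stationary plane. Large falls look smaller, and small falls can appear as rises.

**Remedy:** Mask out large bronchi and vessels in the same way throughout. For the affected band, fit inspiratory mean density against position across the three dynamic slices. The slope, counted positive cranially, is g. Find the band's mean caudal travel, d, by deformable registration from expiration to inspiration, and confirm that the anatomy lines up. Subtract g × d from the inspiration-minus-expiration change. If g = 3 HU/mm and d = 4 mm, +5 HU becomes −7 HU.

**Verification:** Not every lab finds this gradient, and the formula has not been directly validated. See whether tracked tissue and the fixed plane differ by the predicted amount in your volumes. Meanwhile, treat the rise as possibly artefactual and the other bands' falls as probably conservative.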